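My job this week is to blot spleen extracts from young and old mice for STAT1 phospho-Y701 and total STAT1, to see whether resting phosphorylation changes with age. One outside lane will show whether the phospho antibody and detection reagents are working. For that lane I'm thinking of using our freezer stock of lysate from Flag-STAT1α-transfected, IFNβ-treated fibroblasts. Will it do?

Use the freezer lysate as planned. Transfected STAT1 can be phosphorylated without interferon or IFNAR1, at least in one mouse fibroblast setting, and that would matter if I were judging those fibroblasts' response from their band. Here I only need the lane to contain phospho-Y701 STAT1, however the phosphate got there. My age comparison rests entirely on endogenous protein in the spleens. I'll load a little of the lysate, confirm a band at the expected size, and go on to compare the extracts.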